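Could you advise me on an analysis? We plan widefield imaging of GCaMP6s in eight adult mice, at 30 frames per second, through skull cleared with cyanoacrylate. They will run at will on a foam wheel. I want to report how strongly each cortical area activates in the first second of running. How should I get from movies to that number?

Notice that your light must cross living, coloured material. Whatever else absorbs or glows in a detection channel gets credited to the reporter. Dim adrenal cells, for instance, can show misleadingly small calcium responses, probably because their own glow swells the baseline.

Your extra contributor is blood, which absorbs both excitation and emitted light and varies with behaviour. Through cleared skull, running onset can produce a fast brightening and then a slow decline with no calcium indicator present. Constriction of overlying vessels may explain the rise, though that is unconfirmed. Your first second is therefore liable to overstate activation.

Don't assume that 405 nm correction removes this. Image GFP-only mice matched in expression pattern, surgery and optics, and process both groups identically. Compare onset-aligned ΔF/F by area at similar speeds, and claim activation only where GCaMP clearly exceeds GFP. If you can, replace the skull with glass, which largely removes the fast artifact, but keep the controls, because the slow one remains.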